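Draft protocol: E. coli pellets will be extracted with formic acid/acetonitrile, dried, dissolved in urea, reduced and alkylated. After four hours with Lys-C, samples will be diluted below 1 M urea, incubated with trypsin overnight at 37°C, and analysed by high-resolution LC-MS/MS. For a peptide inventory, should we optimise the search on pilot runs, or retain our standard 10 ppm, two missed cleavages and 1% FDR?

Comments: A preset cutoff undercounts when many true cases fall outside it. Vaccine developers who require detectable particles, for example, can reject effective antigens that look unassembled. Similarly, when extracts like these get only 15 minutes of hot trypsin in guanidine, heavily miscleaved peptides can dominate, and allowing five missed cleavages typically yields about 2.4 times as many peptides.

That gain depends on digestion being far from complete. Lys-C followed by overnight trypsin is a thorough digest, giving the mostly short peptides for which the default was designed. Proceed with the standard settings.

1. Digest and acquire as drafted.
2. Search with two missed cleavages.
3. Report peptides at 1% FDR.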